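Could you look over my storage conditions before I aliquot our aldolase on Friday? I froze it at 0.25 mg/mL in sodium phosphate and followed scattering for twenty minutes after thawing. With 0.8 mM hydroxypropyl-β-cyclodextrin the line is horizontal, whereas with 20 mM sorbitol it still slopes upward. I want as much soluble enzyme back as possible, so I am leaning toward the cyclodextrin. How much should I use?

Your recording starts after thawing, when precipitation may already be nearly complete. That horizontal line could simply mean existing aggregates have stopped growing. Submillimolar cyclodextrin does help some proteins, but your recovery is still unknown.

Before Friday, freeze both additives at doses from 0.1 mM to around 100 mM, extending upward if needed. Thaw, ultracentrifuge, and compare each supernatant's protein absorbance, A, with that of never-frozen aldolase, A₀. Use the additive and dose that bring 1 − A/A₀ to zero. Sorbitol may win despite its slope.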